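How can a cell vanish from a count without going anywhere? Some blood analysers identify neutrophils by an enzyme they carry. Isolation makes these cells release it, and some are then mistaken for another type. Any tally can fail this way if the procedure strips cells of their identifying feature.

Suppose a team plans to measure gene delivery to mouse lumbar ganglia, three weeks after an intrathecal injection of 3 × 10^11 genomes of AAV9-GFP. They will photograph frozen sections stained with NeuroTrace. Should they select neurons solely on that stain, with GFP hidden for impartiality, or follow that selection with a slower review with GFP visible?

The first option trusts a label to survive the treatment. NeuroTrace is the team's equivalent of the enzyme, and gene delivery their equivalent of isolation. Losing heavily transduced cells would understate delivery and conceal harm.

At this dose, some brilliantly green neurons do lack NeuroTrace, possibly through overexpression, and other neurons are replaced by nodules of supporting satellite cells. The second option is therefore better, although the number missed may be small. The team should outline blind, then add green, nucleated, neuron-shaped cells that were missed to both the positive and total counts. Since no recount restores dead neurons, they should also grade adjacent hematoxylin and eosin sections blind and, if lesions appear, report a percentage of survivors.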